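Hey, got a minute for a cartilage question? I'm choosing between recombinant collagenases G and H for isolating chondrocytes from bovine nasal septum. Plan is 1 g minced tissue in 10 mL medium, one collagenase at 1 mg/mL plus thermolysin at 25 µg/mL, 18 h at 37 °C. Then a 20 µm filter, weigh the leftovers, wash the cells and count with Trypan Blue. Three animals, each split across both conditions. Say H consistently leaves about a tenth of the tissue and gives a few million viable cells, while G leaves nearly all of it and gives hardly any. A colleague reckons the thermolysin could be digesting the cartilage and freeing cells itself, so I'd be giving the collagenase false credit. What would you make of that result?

Chondrocytes sit in a dense network of type II collagen fibrils packed with proteoglycan, and that network has to be cut before they can come out in any number. Collagenases cleave the intact triple helix. Thermolysin is a general protease that does very little to native helical collagen, but it clears proteoglycan and other proteins, improving access, and chews up collagen that has already been cut and unwound. So it does digest parts of the cartilage, which is why you add it.

Could it be freeing the cells by itself, then? If so, you would see that in both digests, because both contain 25 µg/mL thermolysin and tissue from the same animals, and both spend 18 hours at 37 °C. Yet your G digest leaves nearly all the tissue and yields hardly any cells. That puts a low ceiling on what thermolysin can do unaided under these conditions. For your colleague's explanation to work, G would have to be shutting down an otherwise effective thermolysin digestion, and there is no good reason to expect that of a purified collagenase.

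The size of the difference helps too. You would be comparing roughly 90% of the tissue dissolved with almost none, and millions of viable cells with a handful, consistently across three animals. The weights and the counts tell the same story, and the thing you changed was the collagenase.

I would take the result at face value and choose H. Describe it as H with thermolysin releasing viable chondrocytes from bovine nasal septum far more effectively than G with thermolysin at the same concentrations. The thermolysin may well be helping H along, so keep it in the recipe, but you don't need a thermolysin-only digest to make this choice.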